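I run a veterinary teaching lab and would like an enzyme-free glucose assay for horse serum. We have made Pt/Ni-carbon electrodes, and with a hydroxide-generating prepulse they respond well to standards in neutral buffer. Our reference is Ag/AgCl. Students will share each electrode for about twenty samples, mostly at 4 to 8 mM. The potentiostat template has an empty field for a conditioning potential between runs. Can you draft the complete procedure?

Enter −0.2 V for 60 s, and make sure the software applies it directly after the scan, while that sample is still on the electrode.

This setting protects the students who measure last. Glucose reacts with NiOOH to give gluconolactone, which hydrolyzes to gluconate. The working explanation is that gluconate blocks oxidized nickel until a slightly negative potential releases it. A positive setting would suit poisoned platinum, but your platinum chiefly makes hydroxide, and even 0 to +0.2 V leaves this electrode less reusable. Leaving the field empty also fails, because the prepulse alone does not keep the signal from sinking.

**For every run**

1. Turn off stirring and apply −0.9 V for 20 s.
2. Go straight into a scan from 0 to +0.8 V and back, starting with 50 mV/s.
3. Wait through the full minute at −0.2 V.
4. Only then exchange the liquid.

**Before class**

1. Give each electrode five runs in fresh buffer. This sharpens the nickel peaks and helps reduce urate and ascorbate interference.
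2. Verify the hold, as the evidence for its exact potential and length is thin. Assign separate electrodes to no hold and to −0.1, −0.2 and −0.3 V, repeat the highest standard, and select the most stable setting.
3. Plot R = |Ia/Ic| against concentration, where Ia is the forward peak near +0.7 V and Ic is the return peak near +0.5 V. Establish the detection limit and linear region.

**For the serum**

1. Mix one volume with four volumes of buffer. Neat serum can read severalfold low, and a harder prepulse will not fix it.
2. Convert R to concentration and multiply by five.
3. Periodically run a blank, a spiked serum and a standard. Have students log Ia and Ic too, since both can shrink while R looks unchanged.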